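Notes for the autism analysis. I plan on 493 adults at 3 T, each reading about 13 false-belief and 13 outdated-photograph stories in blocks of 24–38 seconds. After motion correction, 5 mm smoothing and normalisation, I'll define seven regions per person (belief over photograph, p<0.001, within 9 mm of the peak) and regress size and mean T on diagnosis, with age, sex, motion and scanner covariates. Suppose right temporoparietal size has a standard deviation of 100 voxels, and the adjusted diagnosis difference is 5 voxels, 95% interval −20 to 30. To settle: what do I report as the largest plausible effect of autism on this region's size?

The largest plausible effect comes from the ends of the interval. Its half-width of 25 voxels implies a standard error near 13, which is reasonable for 493 people with a standard deviation of 100 if the groups are unequal or diagnosis correlates with the covariates.

One concern is that differences in region size might be mostly measurement noise, leaving little for diagnosis to explain. Thresholded voxel counts are noisy, but random error in the outcome widens the interval without biasing the difference in voxels, so it is already accounted for. It matters only when the effect is expressed against stable variation between people. At an illustrative reliability of 0.5, the stable standard deviation would be about 71 voxels, making the upper limit 0.42 standard deviations. Reliability would have to fall below about 0.15 for that limit to become a large effect of 0.8. This is unlikely for a robust contrast with about 13 blocks per condition, and a split-half comparison could check it.

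Another concern is that omitting people with no suprathreshold voxels could hide a reduction. This region is detectable in most adults, so the effect should be small, and counting those people as zero addresses it.

The report should give an adjusted difference of 5 voxels, with the data compatible at 95% confidence with a region from 20 voxels smaller to 30 voxels larger in autism, assuming autism minus control coding. The largest plausible effect is therefore about 30 voxels, or 0.3 observed standard deviations, for size as defined by this task and threshold.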